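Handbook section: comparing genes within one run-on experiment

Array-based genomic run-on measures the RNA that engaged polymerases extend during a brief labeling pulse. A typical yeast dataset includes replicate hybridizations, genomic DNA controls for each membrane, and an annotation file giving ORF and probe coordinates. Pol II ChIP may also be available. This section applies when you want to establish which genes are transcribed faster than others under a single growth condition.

1. Average normalized run-on/genomic DNA ratios to account for probe differences. Further division by length is inappropriate.
2. Obtain condition-matched, coding-region Pol II ChIP as a reference free of run-on labeling.
3. Z-score both log2 datasets over common genes so they share a scale.
4. Group by probe design, since position affects signal. Within groups, smooth each assay against ORF length by lowess (20% span, more if noisy).
5. Where the curves differ, compute adjusted z = run-on z − (run-on curve − ChIP curve). This is essential because run-on declines excessively with length. Closing the gaps between designs alone still leaves short genes overrated.
6. Restore the scale by multiplying by the original run-on log2 standard deviation and adding its mean. Undo the logarithm and rank.
7. Verify that the trend now resembles ChIP's, without added steps. Evidence is limited to one yeast platform and presumes ChIP's trend is real.

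Lacking ChIP, subtract only each group's run-on curve and show uncorrected ranks too, because this untested substitute also erases any true trend.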